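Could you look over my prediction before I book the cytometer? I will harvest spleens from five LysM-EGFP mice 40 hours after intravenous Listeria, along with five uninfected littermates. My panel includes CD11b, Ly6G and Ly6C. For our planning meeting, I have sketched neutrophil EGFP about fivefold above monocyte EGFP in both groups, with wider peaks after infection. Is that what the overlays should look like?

The usual approach is to keep the resting peak positions and add spread, but lysozyme promoter activity can change with activation and maturity, moving the peaks themselves. Redraw your infected histograms almost on top of each other, with a median ratio near one. Keep the gap for the littermates.

Acquire both groups at the same settings. From the CD11b-positive gate, select Ly6G-positive, Ly6C-intermediate neutrophils and Ly6G-negative, Ly6C-high monocytes, and only then display EGFP.

For every animal, calculate the neutrophil-to-monocyte ratio of medians. Measure overlap by scaling histograms with shared bins to sum to one and adding the smaller entry from each bin. Leave an exact percentage out of your prediction, since the evidence is sparse and qualitative.

Separated control peaks and clean surface gates after infection would argue that the convergence is real. Compare each subset with its uninfected counterpart to learn which shifted. Unless these markers confirm separation at 40 hours, call cells identified by EGFP alone myelomonocytic.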